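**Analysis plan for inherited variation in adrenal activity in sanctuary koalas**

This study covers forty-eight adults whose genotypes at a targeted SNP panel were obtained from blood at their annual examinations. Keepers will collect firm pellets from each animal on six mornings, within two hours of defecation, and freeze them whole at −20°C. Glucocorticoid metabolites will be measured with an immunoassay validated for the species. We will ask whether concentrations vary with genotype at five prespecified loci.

The genotypes in this study come from blood, so the pellets need supply no koala DNA. Had they been the DNA source, we would have shaken each fresh pellet in lysis buffer and frozen the liquid, because freezing first and shaving later recovers surface host DNA poorly. Here they supply hormone metabolites, which are extracted from bulk faeces and preserved by prompt freezing. Collection will therefore proceed as proposed.

Each sample will be dried, ground and mixed, and a fixed mass will be extracted according to the validated assay protocol. Extracts will be assayed in duplicate, with animals randomised across plates and common controls on every plate. Concentrations will be expressed per gram of dry faeces.

The existing genotypes will undergo routine call-rate checks. For each locus, we will model log concentration against allele count, adjusting for sex, age and collection date, with random effects for repeated sampling and relatedness. We will report effect sizes with confidence intervals and apply Holm's correction across the five tests.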